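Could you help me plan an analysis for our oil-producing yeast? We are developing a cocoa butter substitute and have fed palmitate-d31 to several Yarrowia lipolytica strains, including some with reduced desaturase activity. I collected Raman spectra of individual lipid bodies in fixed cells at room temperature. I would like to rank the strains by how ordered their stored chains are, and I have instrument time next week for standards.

The customary choice would be palmitic acid-d31 blended with oleic acid, but that series may miss your most interesting strains. Palmitate-rich droplets can have an ordered band that these blends fail to reproduce. Liquid blends are too disordered, and those with more palmitic acid dry unevenly.

Spend your session on phospholipids instead.

1. Dry chloroform mixtures of DOPC and DPPC-d62 onto calcium fluoride, stepping their ratio x by 0.5 from 0 to 8. Measure roughly ten places on each at room temperature.
2. Check that each spot is uniform, then overlay your most and least saturated strains. This scale rests on fixed HeLa cells, so its suitability for yeast needs confirming.
3. Remove the slope over 2000–2300 cm⁻¹, normalize, and interpolate smoothly across x.
4. Fit each lipid body by least squares to that reference plus measured background, both with nonnegative weights, and a straight baseline.
5. Rank strains by x, with the lowest most ordered. Disregard small differences at high x.

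Highly ordered bodies should resemble nearly neat DPPC-d62. List any that peak at still lower wavenumber as beyond the scale.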